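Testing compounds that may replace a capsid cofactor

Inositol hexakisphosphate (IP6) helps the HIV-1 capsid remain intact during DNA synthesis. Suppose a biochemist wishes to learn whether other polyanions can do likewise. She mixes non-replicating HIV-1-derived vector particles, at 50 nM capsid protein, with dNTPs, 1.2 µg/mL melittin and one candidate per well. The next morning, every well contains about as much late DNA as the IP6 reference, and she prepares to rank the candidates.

A replacement can be recognized only in a reaction that fails without the cofactor. Abundant DNA does not establish this condition. At this particle input, melittin below approximately 2.5 µg/mL can permit late synthesis with no added IP6, possibly because envelope remnants brace the core. An inert compound would then appear effective.

The assay must therefore be calibrated before screening. Hold particles and buffer constant, and prepare pairs of reactions containing either no IP6 or 40 µM IP6. Begin near 10 µg/mL melittin and cover 1, 2.5, 5 and 20 µg/mL as well. Include wells without melittin, and wells without dNTPs to reveal plasmid background. Quantify early and late DNA, and divide the supplemented late count by its unsupplemented partner. A partner at background gives a minimum ratio. Adopt a dose on the ratio's upper plateau that preserves good supplemented yield, then retest the candidates beside both members of that pair.

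Because the low-dose effect is sparsely documented and its threshold may vary with melittin lot and lipid content, calibrate each preparation directly.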